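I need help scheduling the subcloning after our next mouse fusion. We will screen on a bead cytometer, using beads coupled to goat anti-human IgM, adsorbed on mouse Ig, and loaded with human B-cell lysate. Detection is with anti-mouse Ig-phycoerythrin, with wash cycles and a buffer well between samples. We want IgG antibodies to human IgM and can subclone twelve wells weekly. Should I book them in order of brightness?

Carryover is what most people would query on a cytometer, but your washes and buffer wells cover that.

Your timetable assumes that brightness measures recognition, although the samples may contain a molecule much like the one the beads are built to collect. Antisera often bind such homologues, and cleaning a serum against a mixture can leave reactivity to its minor components. A broad detector then adds the two kinds of binding together.

In your case the homologue is mouse IgM, a minor component of mouse Ig. Irrelevant IgM producers could fill the first weeks of your queue while useful cultures are overgrown.

In plate ELISAs, adsorbed anti-human IgM can still bind mouse IgM, probably through similar μ chains, so that a strong anti-mouse Ig signal may reflect IgM secretion alone. I would suspect this on beads too, but your lot needs testing. Book a day to run irrelevant mouse IgM and IgG, at culture concentrations, on loaded beads, unloaded beads and blocked beads without capture antibody. IgM signal on the first two only would indicate cross-capture.

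Then allow for a second readout that disregards IgM. An Fcγ-specific fluorescent conjugate should serve if it passes those controls. Alternatively, run a protein G-HRP ELISA, coating with F(ab')2 capture antibody because protein G binds whole goat IgG. Keep the broad detector for weak hits, leave a day for isotyping, and give the first twelve places to lysate-dependent wells that are positive in both readouts.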